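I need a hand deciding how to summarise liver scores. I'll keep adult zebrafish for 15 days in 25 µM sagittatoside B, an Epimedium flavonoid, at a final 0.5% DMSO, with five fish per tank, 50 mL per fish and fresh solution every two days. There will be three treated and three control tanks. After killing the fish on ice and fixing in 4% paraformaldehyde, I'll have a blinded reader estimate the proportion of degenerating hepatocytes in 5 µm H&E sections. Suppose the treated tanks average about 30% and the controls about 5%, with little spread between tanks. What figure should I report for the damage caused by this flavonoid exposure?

I first want to know what separates the tanks besides the flavonoid. DMSO at 0.5% is about 70 mM, which is high for a 15-day exposure and could have some effect on the liver. I take the controls to receive the same DMSO, in which case solvent injury is already included in their 5% and cannot account for 30%. If they received only water, I'd need a vehicle group to separate the two, although widespread degeneration from this concentration alone seems unlikely.

Would the shared background really cancel? With only 50 mL per fish and two days between changes, ammonia will accumulate, but both groups have the same loading and renewal. Chilling, fixation and sectioning artefacts are likewise shared. The low control score shows that these together do little visible harm. They might make fish somewhat more sensitive to the compound, so the estimate belongs to these conditions, but nothing here suggests a large interaction.

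I also wonder whether subtraction is the right arithmetic. If background and treatment injure cells independently, the excess among otherwise healthy cells is 25 divided by 95, or about 26%. That adjustment is smaller than the precision of visual scoring.

I'd report an increase of about 25 percentage points in degenerating hepatocytes, from 5% in controls to 30% after 15 days at a nominal 25 µM sagittatoside B in 0.5% DMSO. I'd show the six tank means and give a confidence interval for the difference using three tanks per group.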